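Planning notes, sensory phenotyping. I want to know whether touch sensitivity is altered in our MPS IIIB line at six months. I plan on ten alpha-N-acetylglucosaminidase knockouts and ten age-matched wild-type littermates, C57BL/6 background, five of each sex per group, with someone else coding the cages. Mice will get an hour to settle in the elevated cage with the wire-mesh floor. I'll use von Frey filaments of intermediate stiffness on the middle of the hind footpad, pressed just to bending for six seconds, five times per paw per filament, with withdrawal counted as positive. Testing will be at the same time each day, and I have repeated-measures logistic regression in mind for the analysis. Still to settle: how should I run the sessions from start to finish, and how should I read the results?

Paw withdrawal requires both sensation and movement, so a weak mouse could appear insensitive. To mislead here, the impairment would have to prevent a simple paw lift. MPS IIIB mice generally develop marked motor problems later than six months, and withdrawal demands little strength or coordination, so this is unlikely to dominate. Normal gait and brisk withdrawal from a firm stimulus would support that judgement.

Altered activity is another concern, because steps can be scored as withdrawals and drowsy mice respond less. An hour of settling and testing only still, awake animals should keep this effect small.

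For the sessions, acclimate the mice to the apparatus on two preceding days. Use individual compartments, balance genotypes across runs, test the sexes separately and clean between groups. After the settling hour, have one blinded tester apply a fixed ascending series, for example 0.4, 0.6, 1.0 and 1.4 g, confirmed beforehand to span low to high response rates in spare wild types. Apply each filament perpendicularly for six seconds or until withdrawal, alternating paws and leaving at least 30 seconds between touches, until each paw has had five. Count a brisk lift, shake or lick as positive, and repeat trials interrupted by walking. Finish with a gait check and a firm stimulus, such as a light pinprick.

Fit withdrawal against genotype, log force, their interaction and sex, with mouse as a random effect, and report response curves and odds ratios with confidence intervals. Fewer withdrawals in knockouts with intact movement indicate reduced touch sensitivity, while more indicate hypersensitivity. Overlapping curves argue against a change only as far as the intervals allow. The plan answers the question as it stands, although it cannot locate a deficit to peripheral nerve or spinal cord.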